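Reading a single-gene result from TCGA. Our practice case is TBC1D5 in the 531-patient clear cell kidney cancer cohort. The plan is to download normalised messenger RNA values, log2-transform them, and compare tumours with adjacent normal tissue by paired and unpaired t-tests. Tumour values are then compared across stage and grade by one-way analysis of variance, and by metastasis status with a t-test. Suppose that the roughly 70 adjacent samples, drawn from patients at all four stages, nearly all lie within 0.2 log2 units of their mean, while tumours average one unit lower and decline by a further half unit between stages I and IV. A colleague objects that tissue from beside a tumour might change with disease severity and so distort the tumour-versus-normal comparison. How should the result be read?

I picture a tubule cell beside the tumour. It may be compressed, short of oxygen and exposed to inflammatory signals, plausibly more so as disease advances, so the colleague's mechanism is reasonable. But would it move TBC1D5 enough? The adjacent samples span all four stages, and nearly all sit within 0.2 log2 units of their mean. Even if stages lay at opposite edges of that band, the drift would be only about 0.4, and it is probably much less. That cannot account for a one-unit gap. The decline across stages is calculated from tumours alone, so the adjacent baseline never enters it.

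Next the cell loses its blood supply during surgery and waits to be frozen. Stress transcripts rise and some RNA decays. Yet tumour and adjacent tissue from one kidney go through much the same wait, and the tight normal values, despite presumably varied handling, suggest this transcript is not very sensitive to it. A uniform shift in all adjacent tissue isn't strictly excluded, but nothing here points to one, and naming the comparator as adjacent kidney covers it.

Finally, the cell is ground up with its neighbours. Tumours contain different proportions of immune, vascular and epithelial cells, which could contribute to the difference. That limits what I can say about individual cancer cells, but it leaves the tissue-level measurement intact.

I would read the result as it stands: TBC1D5 messenger RNA is about twofold lower in tumours than in adjacent kidney, and roughly a further 30% lower in stage IV than in stage I tumours. The stable baseline answers the objection, and plotting adjacent values by stage would show that directly. I'd lead with the paired test, use the unpaired comparison as support, and report an association with disease and stage, without claiming that reduced TBC1D5 drives progression.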